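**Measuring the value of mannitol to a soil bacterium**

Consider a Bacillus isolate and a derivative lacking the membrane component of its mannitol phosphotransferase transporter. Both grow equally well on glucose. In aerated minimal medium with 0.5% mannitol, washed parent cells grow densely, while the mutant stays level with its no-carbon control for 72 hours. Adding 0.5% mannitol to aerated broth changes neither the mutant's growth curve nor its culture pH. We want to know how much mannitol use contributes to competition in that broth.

The existing mutant is suitable. A transporter deletion misleads when another uptake system delivers the sugar to the enzymes left behind, and in that event one deletes a pathway-specific enzyme instead. Here the mutant fails to grow on mannitol over three days, long enough to expose slow use, and is indifferent to it in the intended broth. Proceed with an ordinary competition.

1. Grow the strains separately under matching conditions, wash them, and mix them in roughly equal numbers.
2. Count each strain in the mixture, using a neutral marker or colony PCR to distinguish them.
3. Inoculate replicate flasks of broth with and without 0.5% mannitol, keeping the aeration used for the growth curves.
4. Count both strains again after the same interval in every flask.
5. Divide the final mutant-to-parent ratio by the starting ratio to obtain the competitive index.

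The index should lie near one in plain broth. A fall with mannitol that exceeds replicate variation measures the advantage of using the sugar. As with any deletion, restoring the gene should reverse the defect.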